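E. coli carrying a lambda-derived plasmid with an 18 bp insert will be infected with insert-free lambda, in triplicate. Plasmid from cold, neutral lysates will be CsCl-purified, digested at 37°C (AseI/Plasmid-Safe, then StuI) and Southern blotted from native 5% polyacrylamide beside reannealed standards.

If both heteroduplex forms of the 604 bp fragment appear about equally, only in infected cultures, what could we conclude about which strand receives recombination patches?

The important detail is that the lysates are cold and neutral. Infected cultures contain both insert-bearing plasmid and insert-free phage DNA. If those molecules melted and reannealed during isolation, they would produce both heteroduplexes in equal amounts, only after infection, which is exactly the proposed result.

That would require the strands to separate, however, and no step here provides the conditions. Melting a 604 bp duplex takes strong alkali, a denaturant or temperatures far above 37°C. Neutral lysis avoids the denaturation step of an alkaline preparation, DNA stays double-stranded in CsCl, and both the digests and the native gel preserve base pairing. The strands of closed circular plasmid are also topologically linked until it is cut. By the time StuI releases the fragment, purification and AseI/Plasmid-Safe treatment have depleted the phage DNA that would supply a partner. Annealing during isolation is therefore not a credible source of the bands.

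The heteroduplexes can be read as products formed inside the cells. Each contains one original plasmid strand, with its 18 bases looped out, and one strand that has acquired the insert-free phage sequence. The reannealed standards identify the two forms, and the uninfected cultures show that the plasmid alone does not generate them.

About equal amounts across three infections would support the conclusion that either strand can receive a patch, with no strong strand preference at this marker.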